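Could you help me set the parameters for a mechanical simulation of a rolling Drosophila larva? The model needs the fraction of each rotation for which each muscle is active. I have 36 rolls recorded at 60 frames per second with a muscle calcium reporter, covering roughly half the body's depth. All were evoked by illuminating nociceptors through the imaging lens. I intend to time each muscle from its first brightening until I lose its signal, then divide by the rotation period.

Your movies can probably supply the start times, but few will show activity ending. A larva rolls toward its stimulated side, so with your lighting around 80% of rolls show muscles contracting into the bend. There they blur together while possibly still active. Treating that as an offset would tend to make your simulated contractions too brief.

1. Sort and count the rolls by contracting or relaxing view. Expect only around six relaxing ones, though the ratio is not well established across preparations.
2. Convert time to phase = (t − t0)/T. Here t0 is when a middle segment's ventral midline is centered, and T is the interval until it returns.
3. Estimate onsets from contracting views, where a muscle must both brighten and shorten.
4. Examine the decline of activity separately in relaxing views. For more of these, activate the downstream Goro neurons, and check that their contracting views match yours before combining triggers.
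5. Wherever you cannot see activity end, leave duration as a free parameter and test how much it changes the simulated roll.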